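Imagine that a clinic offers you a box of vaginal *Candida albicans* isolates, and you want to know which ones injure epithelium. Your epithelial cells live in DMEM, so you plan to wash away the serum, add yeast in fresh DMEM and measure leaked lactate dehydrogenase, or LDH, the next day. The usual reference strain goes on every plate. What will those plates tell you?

If the reference gives a big signal, you know that you can detect an unusually vigorous strain. You still don't know whether you can detect a weaker one.

And these strains do behave differently. Shake them in serum-free DMEM for a day, and vaginal isolates can still be yeasts or stubby germ tubes while the reference has made hyphae. In buffered RPMI-1640, most of them filament. Might they look falsely harmless on cells in DMEM? Yes, although the evidence for that is anecdotal.

So begin with RPMI, provided your cells tolerate it. Leave out serum and phenol red, add one yeast for every hundred cells in a confluent, serum-starved monolayer, and read LDH at 24 hours. On A431 cells, expect most isolates to give roughly a tenth to a third of the reference's damage.

Before committing the whole box, try four to six isolates and the reference in both media, at that dose and a higher one, with uninfected and fully lysed wells for each medium. If both give clear signals in a similar order, keep DMEM. If only RPMI shows damage, use RPMI.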